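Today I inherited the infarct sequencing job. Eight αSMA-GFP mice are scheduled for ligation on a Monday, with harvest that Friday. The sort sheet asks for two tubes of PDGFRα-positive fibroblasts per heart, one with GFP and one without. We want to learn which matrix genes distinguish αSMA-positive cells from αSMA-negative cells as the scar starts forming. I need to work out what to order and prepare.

Friday is day 4, when αSMA is still coming on. I can mostly trust a green cell, but the reporter may miss some four-fifths of cells with the protein. My second tube would then hold most of the myofibroblasts, and real matrix differences would look small.

That expectation rests on little evidence, so I need a day 4 pilot, co-staining GFP and αSMA in my fibroblast gate with identically processed controls. I will calculate negative-gate contamination as p(1 − s) / (1 − ps/v). Here p is the αSMA-positive share of fibroblasts, s is the green share of αSMA-positive cells, and v is the αSMA-positive share of green cells. I want s and v above 90% and contamination below 10%.

A validated day 10 harvest would probably deliver that, but our question concerns the early scar. I will therefore prepare to sort fixed cells by αSMA antibody, excluding green cells from the negatives. I need fixable viability dye, RNase inhibitors and fixation-compatible kits. Before submitting anything, I will check RNA quality, αSMA protein and Acta2 RNA in both tubes.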